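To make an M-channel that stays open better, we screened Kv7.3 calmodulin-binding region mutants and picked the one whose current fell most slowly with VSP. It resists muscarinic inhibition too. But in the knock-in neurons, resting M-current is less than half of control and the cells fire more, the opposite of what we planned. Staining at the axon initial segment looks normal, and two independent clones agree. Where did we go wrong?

My best bet is that the screen selected a channel that needs more PIP2. A mutation that slows PIP2 exchange in both directions could resist VSP and muscarinic inhibition alike, yet leave channels undersupplied at rest. Both assays deplete PIP2, so their agreement doesn't confirm tighter binding, and normalizing hides the small starting current. With less than half the M-current, extra firing is expected, and two agreeing clones argue against a clonal artefact.

I'd consider these causes, in order:

- The PIP2 requirement is higher. This is uncertain for Kv7.3, so coexpress mutant or wild type with Kv7.2, with and without PIP5K to raise PIP2, keeping channel DNA constant. Low current density at +40 mV that rises to match wild type with PIP5K supports it. Partial rescue leaves the causes below open.
- Fewer Kv7.2/7.3 channels reach the surface, since calmodulin supports assembly and ER exit. Permeabilized staining doesn't establish surface expression and can miss a twofold loss. Quantify both subunits against ankyrin-G, then check surface biotinylation and calmodulin co-immunoprecipitation. Rescue by extra calmodulin would point to weakened binding and favour a milder substitution.
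- The channels arrive but open less even with ample PIP2. A positive activation shift or lower maximal open probability would fit your staining, and this moves up if you used a surface label. It probably means choosing another mutant.
- The surviving current has a different composition. If you screened Kv7.3 alone or on the A315T background, you could have missed poor assembly with Kv7.2. Reduced TEA sensitivity would suggest less Kv7.2 contribution, and you'd need to rescreen as heteromers.

The quickest neuronal test is a full activation curve of XE991-sensitive current in knock-in and control, with and without 10 µM retigabine. A shifted curve with a normal maximum indicates altered voltage dependence, and retigabine closing the gap between genotypes says the channels are there. A maximum that stays low suggests missing or PIP2-starved channels, which biotinylation or noise analysis can pursue alongside PIP5K.

Then revisit your runners-up, coexpressed with Kv7.2, and rank them by absolute current density near −60 to −50 mV, both before and during muscarinic stimulation. Favour healthy basal current that gains little from PIP5K. Calculate absolute densities for your existing recordings too, since a smaller percentage inhibition may still leave less current than in control. If none preserves resting current, try mutations that modestly shift activation negative, outside the calmodulin-binding region.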